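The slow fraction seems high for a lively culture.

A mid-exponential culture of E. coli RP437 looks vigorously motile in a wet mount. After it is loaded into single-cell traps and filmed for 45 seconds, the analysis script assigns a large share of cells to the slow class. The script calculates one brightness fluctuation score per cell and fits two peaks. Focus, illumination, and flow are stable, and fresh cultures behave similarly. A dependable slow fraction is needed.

A likely cause is that good swimmers enter prolonged slow phases inside the traps. The script labels a cell slow whenever such a phase fills most of its clip.

To confirm this, plot each cell's running 5-second standard deviation, normalized to an empty trap's. Look for steps between high and low levels within one trace. If longer recordings also show none, the original scoring is adequate.

To correct the count, combine the running values with equal cell weights. Where two modes are present, fit a pair of Gaussians and separate the states at their weighted crossover. Count a cell as persistently slow only if more than about 90% of its windows are low. Treat those under about 10% as persistently fast and the remainder as switching. Try neighboring cutoffs, as these are untested. Report the three fractions and clip length, and list time spent slow separately.

To verify the correction, record for several minutes, because even a full minute may be insufficient. Analyze progressively longer portions, and regard the persistently slow fraction as a ceiling until it stops decreasing.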